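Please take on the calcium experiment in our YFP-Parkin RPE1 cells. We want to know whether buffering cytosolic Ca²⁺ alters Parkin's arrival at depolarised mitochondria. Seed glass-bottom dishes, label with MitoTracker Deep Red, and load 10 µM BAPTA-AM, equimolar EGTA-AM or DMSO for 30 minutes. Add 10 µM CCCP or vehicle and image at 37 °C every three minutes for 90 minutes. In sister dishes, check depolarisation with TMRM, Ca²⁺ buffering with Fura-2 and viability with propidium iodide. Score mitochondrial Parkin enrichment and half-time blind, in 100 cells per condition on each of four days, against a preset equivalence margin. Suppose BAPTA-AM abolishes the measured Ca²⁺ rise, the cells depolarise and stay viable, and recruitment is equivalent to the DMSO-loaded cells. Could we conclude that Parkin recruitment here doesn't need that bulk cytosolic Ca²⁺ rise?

An unchanged response is only informative if the chelator worked, so incomplete buffering is the first concern. AM esters can load unevenly, and a sustained influx can saturate the trapped chelator. Your scenario, though, has the rise measured and then abolished in matched dishes. Fura-2 adds some buffering of its own, but a rise that remains visible in DMSO-loaded cells and disappears with BAPTA shows that BAPTA is making the difference. Ultraviolet excitation of Fura-2 is also well separated from YFP excitation.

BAPTA-AM can affect metabolism, bind zinc and disturb the cytoskeleton independently of calcium. Those effects would complicate a finding of reduced recruitment. To explain equivalence, they would have to offset a real calcium requirement almost exactly in both extent and timing, which seems unlikely. TMRM and propidium iodide also confirm that the trigger was delivered and the cells survived, while EGTA-AM provides a comparison with a different chelator.

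The readout might hide a difference if overexpressed Parkin and strong uncoupling drove every cell to the same plateau. However, you also measure half-time, and three-minute frames should resolve recruitment that unfolds over roughly tens of minutes. The preset margin makes equivalence a positive finding. MitoTracker Deep Red can lose some signal after depolarisation, but it is loaded beforehand and usually retained well enough to locate mitochondria.

Calcium could still act very close to channels or at contacts between the endoplasmic reticulum and mitochondria, where even BAPTA may not capture it in time. A requirement for resting calcium could also persist. Neither possibility undermines your wording, which concerns only the bulk rise.

Yes, I would run this as planned and, given those results, conclude that CCCP-induced recruitment of YFP-Parkin in these RPE1 cells does not need the measured bulk cytosolic Ca²⁺ rise, within your equivalence margin. I am fairly confident in that reading. The risk of a false conclusion is low, and would come mainly from extending it to local signals or later mitophagy.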